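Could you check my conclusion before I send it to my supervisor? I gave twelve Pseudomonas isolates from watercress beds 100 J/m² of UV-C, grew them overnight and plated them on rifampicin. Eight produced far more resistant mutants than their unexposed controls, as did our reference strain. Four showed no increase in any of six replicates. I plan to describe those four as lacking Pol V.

Record those four as "inconclusive; lower doses not tested". Your exposure may have killed the would-be mutants, with overnight growth hiding the loss. Even strains with several Pol V operons can be UV-sensitive, and neither replicates nor a tolerant reference rule this out.

Repeat at 0, 2, 5, 10, 20 and 100 J/m², measuring survival immediately. After dark regrowth, divide each dose's median mutant frequency by the unexposed median. A hidden response could be severalfold to tens of fold. Evidence covers few strains, so let your own series show which dose works.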